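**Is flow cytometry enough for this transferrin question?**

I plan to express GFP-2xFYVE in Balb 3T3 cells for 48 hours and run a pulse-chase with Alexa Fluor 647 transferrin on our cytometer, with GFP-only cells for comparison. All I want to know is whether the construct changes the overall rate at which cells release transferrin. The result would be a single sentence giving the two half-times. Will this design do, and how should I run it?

The standard assay is the pulse-chase you describe, and its weakness is that it cannot see where transferrin travels inside the cell. That matters when someone uses a normal curve to claim that the recycling pathway is intact, because two days of 2xFYVE in this line eliminates the central Rab11a compartment while release carries on normally. Your sentence, however, concerns only the overall release rate, and the cytometer measures that directly. Your design will do.

1. Transfect the probe and GFP-only cultures in parallel. Keep some cells of each free of labelled transferrin for background, and prepare single-colour controls.
2. At 48 hours, incubate in serum-free medium for 30 minutes to clear transferrin from the receptors.
3. Load with labelled transferrin at 37 °C, using the same concentration and time throughout. About 10 µg/mL for 45 minutes is reasonable.
4. Chill the cells, remove surface label with a brief cold acid wash, and rinse in neutral buffer. Keep a sample as time zero.
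5. Chase in warm medium containing a hundredfold excess of unlabelled holo-transferrin to limit rebinding. Stop samples on ice at 5, 10, 20, 40 and 60 minutes.
6. Harvest all samples identically, keeping them cold. Gate on intact single cells, apply the same GFP-positive gate across the time course, and record the median transferrin fluorescence.
7. Calculate the fraction retained as (signal at time t − background) / (signal at time zero − background). This prevents a difference in initial loading from being read as a difference in release.
8. Find the time at which each curve reaches 0.5. Repeat with at least three independent transfections, and calculate the difference in half-times with its confidence interval.

You need no Rab11a imaging to support that comparison. Run the pulse-chase and report the two half-times as overall transferrin release.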